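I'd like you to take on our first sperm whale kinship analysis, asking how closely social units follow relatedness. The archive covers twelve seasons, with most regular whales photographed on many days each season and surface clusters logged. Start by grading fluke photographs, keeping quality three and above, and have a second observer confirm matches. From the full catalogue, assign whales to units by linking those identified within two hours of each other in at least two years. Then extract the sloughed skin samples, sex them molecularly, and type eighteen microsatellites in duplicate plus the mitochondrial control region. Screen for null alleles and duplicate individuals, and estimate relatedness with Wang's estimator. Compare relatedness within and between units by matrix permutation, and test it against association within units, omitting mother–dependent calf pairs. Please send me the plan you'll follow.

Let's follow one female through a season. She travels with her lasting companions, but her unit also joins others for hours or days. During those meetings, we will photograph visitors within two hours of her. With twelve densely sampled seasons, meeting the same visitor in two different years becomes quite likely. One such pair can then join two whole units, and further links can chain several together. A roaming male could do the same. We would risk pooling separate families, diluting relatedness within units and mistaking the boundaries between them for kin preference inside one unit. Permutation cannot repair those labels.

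What if her companions also change over those twelve years? Links never expire, so two families that gradually merge would look like one strongly connected unit. Removing weak links would not separate them, but examining each year could.

I will grade and match photographs, then treat the rule's units as provisional. Before seeing genotypes, I will calculate daily half-weight indices from the clusters for each well-observed year, excluding roaming males. Next I will divide each yearly network, taking modularity above about 0.3 to suggest subdivision, and tabulate the days subsets spent together and apart. A sustained rise towards constant company means keeping the original units separate and dating their merger. Mere fluctuation means one unit with labelled subsets. Genotyping will follow your specification, and I will run both kinship tests with the subsets pooled and split.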